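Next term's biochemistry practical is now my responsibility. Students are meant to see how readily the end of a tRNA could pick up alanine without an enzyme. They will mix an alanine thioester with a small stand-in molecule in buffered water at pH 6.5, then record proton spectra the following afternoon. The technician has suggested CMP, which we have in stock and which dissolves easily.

With CMP, the class would conclude that RNA is less reactive than it is. A 5′-monophosphate carries more negative charge than RNA's phosphodiester, which probably makes the diol harder to deprotonate. Ordinary cytidine is the closer match in reactivity, and I needn't protect its 5′-hydroxyl, which is hardly acylated.

Each tube gets 20 mM cytidine and 200 mM thioester. Students will divide the summed H1′ integrals of the 2′-, 3′- and bis-esters by the H1′ total. Since laboratories don't all agree on this effect, I'll rehearse with both compounds before writing the handout.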